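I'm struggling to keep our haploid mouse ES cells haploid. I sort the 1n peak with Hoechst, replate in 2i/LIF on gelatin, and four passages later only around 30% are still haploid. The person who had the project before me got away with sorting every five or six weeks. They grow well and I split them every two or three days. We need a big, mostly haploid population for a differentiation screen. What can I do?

I'd go back to your predecessor's earliest vial, sort tightly twice about a week apart, and bank heavily. Some diploidisation is inevitable, but yours is fast enough to suggest diploid carryover or a less stable stock.

1. Check the measurement first. Haploid G2/M cells overlap diploid G1, so 30% in the 1n peak can mean a largely haploid culture. Look for a 4n peak and count spreads for 20 versus 40 chromosomes.

2. Check purity immediately after sorting and three days later. Early diploids suggest carryover or poor haploid survival. Gate narrowly on singlets, minimise Hoechst exposure (about 10 µg/mL for 30 minutes), use a 100 µm nozzle and recover on feeders.

3. If clean sorts still drift, pick 20 to 30 subclones and keep the most stable.

4. If that fails, try 10-deacetylbaccatin III at around 10 µM, which favours haploids, after checking that it doesn't affect your differentiation. Deleting p53 also helps but could confound the screen.

For scale, thaw several vials together and start within two or three passages of a final sort. Gating small cells by scatter gives gentler bulk enrichment without dye. Differentiation accelerates diploidisation, so if you're mutagenising, do it while haploidy is highest. Cells that diploidise afterwards are homozygous for their mutations and remain useful.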